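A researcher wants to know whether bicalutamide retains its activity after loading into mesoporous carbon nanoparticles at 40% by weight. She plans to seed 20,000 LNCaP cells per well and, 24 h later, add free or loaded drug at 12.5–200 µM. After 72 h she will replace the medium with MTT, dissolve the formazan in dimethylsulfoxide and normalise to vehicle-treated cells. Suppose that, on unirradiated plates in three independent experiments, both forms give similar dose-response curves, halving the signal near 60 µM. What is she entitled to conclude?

It helps to work out how much carbon the cells will meet. At 60 µM, bicalutamide is about 26 µg/mL, so 40% loading brings roughly 39 µg/mL carrier, rising to about 130 µg/mL at the top dose.

Could the carrier be doing the killing? These plates are unirradiated, so photothermal heating is irrelevant. Mesoporous carbon is generally fairly well tolerated at tens of micrograms per millilitre. To explain the result with inactive drug, it would have to halve the signal at 39 µg/mL and also happen to follow the free drug's curve across a sixteenfold range. Some contribution at the highest dose is possible, but that complete coincidence is unlikely.

The assay deserves a thought too. MTT was developed for cells exposed to soluble compounds, and assumes that the treatment neither adds colour nor retains formazan. Black, porous particles can do both, and some will survive the medium change. However, their absorbance, and any direct reduction of MTT, would raise apparent viability and hide drug activity. Formazan adsorption could mimic activity, but a 100 µL well receives only about 4 µg carbon at the midpoint. What remains would have to hold half the formazan against dimethylsulfoxide, a good solvent for it. These effects could shift the curve, especially at the top, but are unlikely to manufacture the whole match.

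She can reasonably conclude that loaded bicalutamide retains its growth-inhibitory activity in LNCaP cells, with an apparent half-maximal concentration near 60 µM, similar to free drug over 72 hours. Matched empty-carrier wells, and reading the extract after spinning out the particles, would be needed to tighten that into a claim of equal potency. The result does not show improved delivery or specifically demonstrate androgen receptor antagonism, since these concentrations can also inhibit growth by other routes.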